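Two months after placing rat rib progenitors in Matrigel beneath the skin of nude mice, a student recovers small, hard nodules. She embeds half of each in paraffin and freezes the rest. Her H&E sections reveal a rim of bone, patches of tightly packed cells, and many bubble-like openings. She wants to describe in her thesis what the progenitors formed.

**1. Most people would begin by counting the openings as fat cells. Why is that unsafe?**

H&E shows a blank wherever lipid was extracted, but surviving gel can look equally blank after two months. Some or all of her count could be carrier.

**2. How can she find out what they are?**

She should stain for perilipin and apply Oil Red O to the frozen halves, which retain lipid, treating known fatty tissue identically. Perilipin outlines with supporting lipid signal establish adipocytes. If only the controls stain, the openings are non-adipocytic and probably matrix, although that is an inference by exclusion. Either outcome is possible, and a negative does not show that the cells cannot make fat.

**3. May she say that the progenitors formed marrow?**

She may not, because neutrophils and macrophages also crowd grafts. Megakaryocytes, sinusoids and several developing blood lineages, ideally backed by progenitor cytometry on fresh grafts, would justify "marrow-like." Even then, mouse-specific CD45 will probably show host blood cells, while rat RT1a with osteopontin tests for donor bone.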